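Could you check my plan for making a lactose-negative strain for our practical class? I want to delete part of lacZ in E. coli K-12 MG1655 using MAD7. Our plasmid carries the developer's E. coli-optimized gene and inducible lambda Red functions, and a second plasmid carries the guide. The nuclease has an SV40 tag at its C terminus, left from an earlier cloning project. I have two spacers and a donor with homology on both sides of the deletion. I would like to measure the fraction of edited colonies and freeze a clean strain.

Your plan can go ahead with the existing plasmids. The choice of localization tag matters greatly for MAD7 in the yeast Komagataella phaffii, where SV40 usually performs poorly and the tag must be matched with the coding sequence. Your host is E. coli, which has no nucleus. The enzyme is made in the same compartment as the chromosome, so exchanging nuclear localization signals has no import problem to solve.

1. Confirm that each spacer sits next to a suitable T-rich PAM, and use the developer's E. coli guide scaffold. Make sure the deletion removes the target site so that repaired chromosomes escape further cutting.
2. Grow cells carrying the nuclease plasmid, induce lambda Red according to the vector's instructions, and prepare electrocompetent cells.
3. For each spacer, transform guide plus donor and, separately, guide alone. Include a nontargeting guide to measure transformation efficiency. Keep the donor in the real editing reaction, because K-12 repairs breaks very poorly by end joining.
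4. Recover the cells and plate with the appropriate antibiotics, IPTG and X-gal, inducing the nuclease if your vector requires it.
5. Compare colony counts. A working guide without donor should give far fewer colonies than the nontargeting control. If the counts are similar, check the spacer and nuclease expression. If cutting is strong but the donor rescues nothing, check Red induction and donor design.
6. Divide white colonies by total colonies on the guide-plus-donor plates to estimate the edited fraction. Test about eight white colonies by PCR with primers outside the homology arms, and sequence the junction in two or three, since color alone does not establish the intended deletion.
7. Restreak a confirmed clone, cure both plasmids, and verify antibiotic sensitivity. Check that it fails to grow on minimal lactose medium but grows on glucose, then freeze it in glycerol.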